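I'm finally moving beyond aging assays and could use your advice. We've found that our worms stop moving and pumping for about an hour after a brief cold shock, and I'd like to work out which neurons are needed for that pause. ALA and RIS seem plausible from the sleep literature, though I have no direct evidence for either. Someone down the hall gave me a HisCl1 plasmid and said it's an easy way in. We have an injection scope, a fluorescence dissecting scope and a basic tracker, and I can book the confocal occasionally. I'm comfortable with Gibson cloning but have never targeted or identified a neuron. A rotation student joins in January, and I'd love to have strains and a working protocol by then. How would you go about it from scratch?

Start with existing mutants, which test your candidates without cloning or cell identification.

- Order aptf-1 (RIS defective) and ceh-17 (ALA defective) from the CGC, and make the double. Score movement and pumping every ten minutes after shock alongside N2, using twenty adults each on three days.
- Check that prodding rouses paused worms. If not, suspect cold injury or paralysis.
- Meanwhile, sequence the plasmid and build HisCl1::SL2::GFP with published flp-11 (RIS) and ver-3 (ALA) promoters. Neither is perfectly specific, so have an experienced colleague check confocal images. Inject at about 20 ng/µL and keep three lines, or request published strains.
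- Use 10 mM histamine from thirty minutes before shock through recovery, with no-histamine and nontransgenic controls.
- Keep broader lines too, since other neurons may compensate in the cleanest ones. If only a broad line blocks the pause, knock down HisCl1 in your candidate with double-stranded RNA, checking for spread, and see whether pausing returns.

If the double still pauses, give your student egl-4 and cold-sensing mutants such as tax-4.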